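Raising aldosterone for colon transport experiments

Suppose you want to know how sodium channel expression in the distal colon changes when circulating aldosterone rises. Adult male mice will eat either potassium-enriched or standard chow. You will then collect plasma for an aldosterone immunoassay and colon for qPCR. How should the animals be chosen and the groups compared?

1. Check where the stimulus acts, because that determines whether sex restricts the design. Isolated adrenal fragments from male mice show no detectable Cyp11b2 induction at 5 mM K+, so that assay calls for females. Here, living animals eat the potassium, and intact males do raise their aldosterone.
2. Randomize the mice to diets and sample at a consistent hour, since aldosterone follows a daily rhythm.
3. Compare plasma aldosterone and colon expression between diets as usual. Nothing depends on isolated adrenal tissue, so go ahead with males.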